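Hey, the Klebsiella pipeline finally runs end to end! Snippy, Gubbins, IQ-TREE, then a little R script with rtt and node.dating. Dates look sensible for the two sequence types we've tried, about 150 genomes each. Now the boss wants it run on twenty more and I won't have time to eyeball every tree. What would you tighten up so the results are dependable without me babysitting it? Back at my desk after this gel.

I'd replace rtt and node.dating with BactDating, which reads Gubbins output and gives date intervals. Keep updateRoot=TRUE to estimate root and dates together, since rtt's regression ignores shared ancestry and can misplace the root even when dates look sensible.

Then automate pass/fail checks, because either method will happily date a sequence type without temporal signal.

- Require a positive slope that beats 95% of 1,000 date permutations, rerunning rtt each time because it optimises the root for fit.
- Use a close reference per ST, and drop genomes with missing dates, contamination, depth below 30× or under 90% aligned.
- Give IQ-TREE constant-site counts with -fconst so rates are per genome site. BactDating needs branch lengths in substitutions.
- Flag root-to-tip outliers, sampling spans under five years, and rates outside roughly 1e-7 to 2e-6 substitutions/site/year.
- Flag effective sample sizes under 200 and failed DiagnoDating predictive or residual checks.

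Pin versions, refit your two finished STs as test cases, and write one summary row per ST. Then inspect only the flagged ones, leaving failures undated.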